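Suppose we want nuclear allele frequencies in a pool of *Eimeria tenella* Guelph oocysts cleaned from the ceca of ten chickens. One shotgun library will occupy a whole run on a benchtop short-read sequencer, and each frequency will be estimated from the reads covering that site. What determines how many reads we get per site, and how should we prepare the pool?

A sequencer samples whatever DNA enters the library. With N reads of length L, a parasite nuclear share f and a genome of length G, mean depth is D = NLf/G. Read sampling gives an allele frequency p a standard error of √[p(1 − p)/D].

The instrument fixes N and L, leaving f to improve. Total DNA yield appears nowhere, and fresh cecal oocysts can combine a high yield with a tiny f.

That share rises during sporulation, which genome replication can explain, but most of the depth comes afterward. Foreign DNA may decay, or older oocysts may break more readily. Neither cause is confirmed, and whether better cleaning or lysis could substitute is unsettled.

Extracting right after sporulation can leave D at a tenth of its five-week value, roughly tripling that standard error.

Therefore, agitate the cleaned pool in 2% w/v potassium dichromate at 21 °C for about five weeks. Then wash, bead-beat and extract it, and choose a run supplying N = DG/(Lf) reads, assuming that most may still not map.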